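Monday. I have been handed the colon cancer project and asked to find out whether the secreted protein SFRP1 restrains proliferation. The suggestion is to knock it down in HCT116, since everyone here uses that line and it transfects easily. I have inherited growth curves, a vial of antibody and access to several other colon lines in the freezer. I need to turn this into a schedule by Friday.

Before I schedule anything, I must establish whether HCT116 makes SFRP1 mRNA at all. If it does not, any growth change after siRNA would probably be off target. Routine validation might not warn me, because relative qPCR calls even a trace in the control one, and my antibody could recognize something else.

I will start with supplementary tables from several unrelated RNA-seq studies, since nobody selected those for an SFRP1 result. I want untreated or vehicle samples, and I will note any treated controls or uncertain identities.

For each sample, I will work out 1,000,000 × SFRP1 / protein-coding total, then do the same for TBP, a modestly expressed housekeeping gene. I can believe a zero only where such genes are well detected. With mixed counts, FPKM and TPM, I should compare only orders of magnitude.

If the values keep falling below about one part per million, I will change the plan right there and look up the freezer lines. Finding one paper with an HCT116 knockdown would not outweigh that agreement, although low RNA would not prove the paper wrong.

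Next I will test our stock beside the alternatives by intron-spanning qPCR, including positive, no-reverse-transcriptase and no-template controls. I will read the raw Cts and calculate 2^−(Ct SFRP1 − Ct TBP). My approximate warning signs are a Ct in the mid-thirties or a lag of five or more cycles. I will also check protein, once the antibody has distinguished positive from negative lysates. Convincing expression under my growth conditions would overrule the tables.

Only a clearly expressing line gets siRNA. Failing that, I can compare overexpression with empty vector, which asks whether SFRP1 can slow growth but leaves its normal role open. Any knockdown phenotype will need protein loss, agreement between independent siRNAs and rescue by an siRNA-resistant construct.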